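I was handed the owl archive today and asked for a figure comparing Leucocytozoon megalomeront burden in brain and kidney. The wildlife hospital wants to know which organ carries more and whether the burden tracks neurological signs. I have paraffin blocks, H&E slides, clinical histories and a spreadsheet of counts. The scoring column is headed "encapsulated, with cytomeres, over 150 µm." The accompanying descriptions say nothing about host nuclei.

I cannot plot these counts yet. Ordinary meronts packed into a vessel would meet that definition, inflating megalomeront burden and hiding obstruction that might matter clinically. I will search further levels for one enlarged host cell with a giant nucleus, which confirms a megalomeront. Failing that, I will stain adjacent sections for smooth muscle actin and look for lining cells, erythrocytes within intact walls, and branches. Where staining and anatomy agree, I will score intravascular meront clusters separately, leaving the rest undetermined. These criteria are little tested, so I want agreement across sections before comparing organs.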